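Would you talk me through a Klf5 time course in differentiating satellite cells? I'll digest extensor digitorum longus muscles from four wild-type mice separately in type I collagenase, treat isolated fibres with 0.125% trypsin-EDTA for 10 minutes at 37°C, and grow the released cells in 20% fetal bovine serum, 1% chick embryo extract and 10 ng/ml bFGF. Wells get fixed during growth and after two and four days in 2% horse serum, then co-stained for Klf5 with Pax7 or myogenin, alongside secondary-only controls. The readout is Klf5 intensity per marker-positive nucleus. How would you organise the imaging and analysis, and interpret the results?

Your measurement depends on knowing whose nucleus you are scoring. Fibroblasts can carry over, multiply in rich medium and express Klf5. However, starting from isolated fibres limits their numbers, and they lack Pax7 and myogenin, so even substantial contamination would not enter your marker-positive measurements.

The markers also select different cells over time. Pax7 identifies proliferating progenitors during growth but mainly reserve cells by day four, whereas myogenin identifies differentiating cells. This would mislead only if you pooled them.

I would go ahead, staining all time points together and imaging preselected positions with fixed, unsaturated settings. Segment nuclei on a DNA counterstain, exclude overlaps, set marker thresholds with help from the secondary-only wells, and measure background-subtracted mean nuclear Klf5. Take a median for each mouse, marker and day, then plot four paired trajectories per marker alongside the fraction of nuclei that are positive. Score myotube nuclei separately where you can.

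Higher Klf5 in myogenin-positive nuclei than in growing Pax7-positive nuclei, which I think is the likeliest result, would indicate induction with differentiation. A fall by day four would suggest that the induction is transient. Either describes expression in the muscle lineage, while showing a requirement would take Klf5 depletion.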